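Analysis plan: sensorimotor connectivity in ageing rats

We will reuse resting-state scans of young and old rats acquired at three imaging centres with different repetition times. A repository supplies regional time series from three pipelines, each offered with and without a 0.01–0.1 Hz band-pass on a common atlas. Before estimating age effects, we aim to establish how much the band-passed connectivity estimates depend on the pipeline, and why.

The band-pass was applied by a third party, and our only evidence that it ran is the repository's label. If one pipeline skipped it, a comparison of "filtered" outputs would mix pipeline effects with filter effects. We will therefore verify the processing before ranking documented differences.

1. For every rat and pipeline, we will compute the largest absolute difference between the two variants. Zero will be recorded as an option with no effect.

2. We will calculate power spectra with each centre's repetition time to determine whether duplicates are both filtered or both unfiltered. The criterion will be strong attenuation above 0.1 Hz, because drift removal can mimic the lower cutoff. If filters agree, we will skip step 3.

3. We will apply a single band-pass to all verified unfiltered series. Correlations will become z = arctanh(r), and within-rat pipeline gaps will be calculated for each network. The original gap minus the matched gap will estimate the mismatch's contribution.

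4. Each edge in the supplied data will be modelled with pipeline, filter and their interaction, with random intercepts for centre and rat within centre. A single atlas needs no atlas term. We will refit without any pipeline containing duplicates, since these dilute the filter effect and create a false interaction.

5. Network contrast will be mean within-network correlation minus mean between-network correlation. Values near zero will prompt checks of region order and atlas alignment.

A missing filter should blur networks slightly and move z by several hundredths, making it an unlikely explanation for a large gap. This expectation comes from limited human data, so step 3 will supply the figure for rats.

We will report any confirmed mismatch first, with its contribution. Motion regression, scrubbing, slice timing, smoothing and registration will be listed as untested until each has been varied alone.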